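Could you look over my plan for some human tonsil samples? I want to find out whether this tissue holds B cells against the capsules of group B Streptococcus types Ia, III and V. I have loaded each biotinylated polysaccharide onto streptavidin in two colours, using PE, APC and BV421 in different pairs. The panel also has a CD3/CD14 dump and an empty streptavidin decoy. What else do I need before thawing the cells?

Add anti-Siglec-9 at 10 µg/mL before the probes. These capsules end in sialic acid, which some B cells apparently capture through Siglec receptors, whatever their antibody specificity. They are real B cells binding the sugar itself, so your dump, decoy and paired colours let them through. Score a cell only if it carries both colours of one serotype and lacks the third, and list broader binders separately. Support for this block is limited, so stain one tonsil with and without it. Multi-serotype binding should drop while single-serotype populations remain.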